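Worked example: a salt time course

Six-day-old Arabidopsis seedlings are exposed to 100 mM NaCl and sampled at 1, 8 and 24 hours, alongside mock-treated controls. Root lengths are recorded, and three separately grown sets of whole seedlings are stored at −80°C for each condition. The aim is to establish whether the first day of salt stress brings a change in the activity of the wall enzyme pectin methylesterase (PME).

A time course of extracts on standard plates may well be flat. The likely action of salt is to stimulate resident PME, and this effect is lost once buffer replaces the wall's ions. The decisive step is therefore to vary salt in the assay.

First, extract with 500 mM KCl so that controls never meet added NaCl. Cast gels of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0, adding 100 mM NaCl to half. Apply every extract to both types at 5 µg protein in a fixed volume, beside boiled blanks. Incubate overnight at 37°C and stain with ruthenium red. Differences between gel types measure direct activation, while differences between samples on plain gels measure extractable activity.

Then examine the walls. Boil 2–3 mg alcohol-insoluble residue twice for an hour in 250 µL water, pool the supernatants, and spot 5 µg sugar on nitrocellulose. Probe with 2F4 and LM18, since LM19 and LM20 alone may miss the change. Increasing de-esterification despite steady extractable activity is consistent with activation in the seedling, but does not establish sodium specificity.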